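To see the fusion machinery of a nerve terminal assembling, microscopists tag two of its three proteins and measure energy passing between the tags. Now cut the untagged third protein. Transmitter release stops, yet the terminals still signal, probably because the other two remain paired. Evidence that part of a machine is in place can survive the failure of the machine.

Carry that thought onto a glacier.

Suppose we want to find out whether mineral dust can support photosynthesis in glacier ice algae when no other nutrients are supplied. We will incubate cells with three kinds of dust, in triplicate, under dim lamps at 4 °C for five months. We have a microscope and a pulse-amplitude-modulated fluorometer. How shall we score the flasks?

Many of you will suggest dark-adapted Fv/Fm. But what does it ask of a cell? Only that whatever photosystem II still fluoresces should respond to a flash. That is our pair of tagged proteins. Our version of transmitter release is keeping electrons moving under continuous light. The mechanisms differ, but we should expect the same direction of error: we might announce that dust sustains algae that have stopped working.

And ice algae really can emerge from long incubation at about 0.5, just like active field populations, with electron transport undetectable. So we run a rapid light curve on day zero and at every sampling. Dark-adapt for at least five minutes, then take nine steps of twenty seconds, up to roughly 3,500 micromoles of photons per square metre per second. Compare the dusts by maximum transport rate wherever there is a measurable response. If you skip the curve, all you may write is that variable fluorescence was still detectable.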